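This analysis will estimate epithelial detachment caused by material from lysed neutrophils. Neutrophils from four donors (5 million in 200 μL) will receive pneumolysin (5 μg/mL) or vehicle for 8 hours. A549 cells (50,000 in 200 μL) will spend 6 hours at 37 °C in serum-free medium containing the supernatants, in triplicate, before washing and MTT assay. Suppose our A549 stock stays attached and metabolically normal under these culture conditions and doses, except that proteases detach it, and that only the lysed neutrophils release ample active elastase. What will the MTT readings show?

Let's begin with what makes the colour. MTT is reduced to formazan by metabolically active cells still in the well. Because we wash first, absorbance reflects the number of cells left attached multiplied by their activity, and detached cells are lost whether alive or dead.

Could something else lower it? Pneumolysin travels with the supernatant, and a pore-forming toxin could injure or detach epithelium directly. To mimic our effect, it would have to remove cells or suppress their metabolism substantially within six hours. But we have taken this stock to remain attached and metabolically normal at these doses unless proteases act, so carryover cannot explain a drop here. A toxin-only well would document that.

Could something hide the loss? Neutrophil material might reduce MTT, but we transfer supernatant and wash it away before adding dye, leaving far too little to replace the signal from thousands of cells. Meanwhile, the serum-free medium supplies no serum antiproteases to block the elastase. If no active protease were released, both sets of wells would read like medium alone.

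We should therefore see clearly lower MTT absorbance with supernatants from pneumolysin-lysed neutrophils, while vehicle supernatants stay near the medium-only value. Elastase loosens the cells and the wash removes them. After blank subtraction, we estimate the detached fraction as one minus the treated-to-vehicle ratio for each donor. Its size will depend on the donor and dilution, and it represents detachment without necessarily implying cell death.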